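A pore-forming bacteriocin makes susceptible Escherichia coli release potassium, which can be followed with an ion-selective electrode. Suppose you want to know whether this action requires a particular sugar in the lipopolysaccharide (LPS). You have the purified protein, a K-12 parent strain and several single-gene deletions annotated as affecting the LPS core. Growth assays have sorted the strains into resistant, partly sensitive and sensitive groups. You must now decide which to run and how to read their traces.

Take your negative controls from transferase deletions acting at or before the sugar, and validate them by efflux itself. Deleting a transferase prevents attachment, whereas deleting a precursor supplier may leave some receptor. A cell has about a million LPS molecules, so a hypothetical 1% remainder would outnumber a dose of 100 molecules per cell a hundredfold.

Growth can mislead in either direction. With colicin N, ΔgalU (UDP-glucose supply) and ΔwaaG (first glucose transfer) both look partly sensitive, yet ΔgalU releases potassium almost like wild type and ΔwaaG does not respond. The branch mutant ΔwaaQ looks sensitive but has reduced efflux.

1. Classify each gene as a backbone transferase, branch modifier or precursor supplier. Treat the last two as possible responders.
2. Prefer controls resistant in both assays. For colicin N, ΔwaaF is safest, and ΔwaaG suits short runs.
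3. Pilot every strain at the intended dose and duration, such as 100 molecules per cell for seven minutes. Moles required = molecules per cell × cell number ÷ Avogadro's number.
4. Suspend about five billion washed, mid-log cells in 6 ml at 37°C. Avoid high salt, since 300 mM NaCl prevents colicin N binding LPS in vitro.
5. Allow about five minutes for potassium reaccumulation. Add colicin one minute after the baseline stabilises, and record every five seconds.
6. Zero traces at addition, subtract untreated drift, and divide each corrected initial slope by the parent's. Use at least three independent runs. A non-responder must match its untreated control.
7. If a supposedly receptor-free strain responds, compare the matching transferase deletion and examine its LPS before calling the sugar dispensable.

These rankings rest on one colicin at one low dose in K-12, so check your own system. Not every supply mutant need be leaky, and the disagreement between assays remains partly unexplained. A flat trace also does not guarantee normal growth.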